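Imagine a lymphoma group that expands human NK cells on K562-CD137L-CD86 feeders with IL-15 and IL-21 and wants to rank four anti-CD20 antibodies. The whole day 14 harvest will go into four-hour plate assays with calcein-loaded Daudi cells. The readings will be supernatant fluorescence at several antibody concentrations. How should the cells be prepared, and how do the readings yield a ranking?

Labelled targets leak some dye unaided, giving a spontaneous signal S. Complete detergent lysis gives a maximum M. If NK cells lyse a fraction f of the targets, they release that fraction of the remaining dye, so a test well reads

F = S + f(M − S).

Rearranging gives f = (F − S) / (M − S).

Wells containing NK cells without antibody give a background killing fraction f₀, so the antibody contributes f − f₀. Using one harvest at one effector-to-target ratio gives all four antibodies equally activated effectors.

Preparation would need another step if these cells were going into NOG-IL-15 mice. There they cause weight loss 24–48 hours after transfer, which washing and a final 2–4 days without cytokines prevents. This entire harvest goes into plates, so there is no recipient to protect and no reason to withdraw cytokines.

Maintain IL-15 and IL-21 until harvest, wash the cells into assay medium, and rank the antibodies by their curves of f − f₀ against concentration.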